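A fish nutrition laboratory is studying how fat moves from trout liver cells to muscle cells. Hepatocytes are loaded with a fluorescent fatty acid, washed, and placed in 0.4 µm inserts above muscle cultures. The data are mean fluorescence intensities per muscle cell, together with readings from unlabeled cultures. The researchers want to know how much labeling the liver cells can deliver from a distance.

Fluorescence beneath an insert records only lipid whose carrier got through the membrane. Albumin-bound fatty acids and exosomes of roughly 30–150 nm fit through 0.4 µm pores. Microvesicles approaching 1 µm and released droplets may not.

Let S be the signal deliverable by small carriers, L the signal deliverable by large ones, and p the fraction of the large contribution that passes. Assuming that the contributions add, total transfer is S + L, while transfer through a membrane is S + pL. When S and p are both small, substantial transfer can look like none. The inserts therefore need a companion measurement with no membrane.

1. Leave labeled, washed hepatocytes in dye-free medium for about 24 hours to collect both classes of carrier.
2. Remove cells at 300 × g for five minutes and confirm their absence microscopically. Preserve L by keeping floating fat and avoiding filters, faster spins, and freezing.
3. Give muscle cells about 500 µL per well of a 24-well plate. Run inserts at the same donor-to-recipient ratio, and image at 6 and 24 hours, or later if signal is still emerging.
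4. Because the formats differ in dose and timing, also test a portion of the same medium after 0.4 µm filtration.
5. Subtract background to obtain the unfiltered signal U = S + L and the filtered signal F = S + pL. The fraction lost is 1 − F/U, which equals (1 − p)L/(S + L).
6. Check the assumptions. The final donor wash reveals carryover, confocal stacks establish internalization, and filtering albumin-bound probe alone reveals adsorption.

Signal by both routes means that some carriers are small. Signal from unfiltered medium alone still establishes delivery without contact and suggests large carriers. If both fail, examine direct co-culture.

The size explanation is an inference from one other cell pairing, so isolate and image the trout particles before identifying them.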